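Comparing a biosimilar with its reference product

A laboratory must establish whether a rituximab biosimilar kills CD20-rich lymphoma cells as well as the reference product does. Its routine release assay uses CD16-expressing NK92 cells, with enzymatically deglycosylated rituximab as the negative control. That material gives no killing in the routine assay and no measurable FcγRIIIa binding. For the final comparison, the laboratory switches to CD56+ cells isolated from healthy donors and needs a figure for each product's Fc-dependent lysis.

Most analysts would first subtract the familiar negative control. However, primary cells are much more sensitive than NK92 cells and can respond to deglycosylated antibody. For trastuzumab, expect a curve displaced about 200-fold that reaches roughly 40% of parental lysis at 1 µg/ml. Subtracting such a signal understates high-dose killing, and subtracting its top value throughout makes low doses negative. The size of the effect must be measured afresh for rituximab.

Treat the control as a third, weaker product. Within each donor, titrate all three in tenfold steps from 0.0001 to 1,000 ng/ml, extending the range if the reference has not plateaued. Use about five overnight-rested effectors per target for three hours.

Calculate specific lysis as 100 × (sample − spontaneous release)/(maximum − spontaneous release), then subtract the value for effectors and targets without antibody. Fit four-parameter logistic curves and compare log EC50 differences and maximum lysis ratios within donors. For a control that is still rising, report top-dose lysis and the shift at equal lysis. Describe it as silent only where it matches the antibody-free baseline.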